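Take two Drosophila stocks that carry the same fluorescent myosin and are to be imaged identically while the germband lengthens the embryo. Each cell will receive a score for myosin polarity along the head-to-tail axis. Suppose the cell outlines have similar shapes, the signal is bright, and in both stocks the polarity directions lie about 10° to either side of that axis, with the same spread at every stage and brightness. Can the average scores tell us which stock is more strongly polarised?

These scores arise because myosin gathers on opposite sides of a cell, producing two intensity peaks around its outline. Measuring position θ from the head-to-tail axis, we can write this pattern as

I(θ) = c + A·cos(2(θ − δ)),

where c is mean intensity, A is polarity strength and δ is its direction. Expanding the cosine gives

I(θ) = c + A·cos(2δ)·cos(2θ) + A·sin(2δ)·sin(2θ).

The axial score is the coefficient of cos(2θ), so S = A·cos(2δ).

Trouble arises when groups differ in |δ|. In the early Drosophila germband, such differences exaggerate the gap between normal and twist mutant embryos. Reports are mixed across labs, so people making that comparison should check amplitude, its rate of change and alignment in their own movies.

Here, however, both stocks have the same angles. Each score is multiplied by about cos(20°), or 0.94, and this shared factor cancels:

S₁/S₂ = (0.94·A₁)/(0.94·A₂) = A₁/A₂.

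The ratio of scores therefore reflects the ratio of strengths. Average the usual scores within each embryo and compare the stocks, with embryos as replicates.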